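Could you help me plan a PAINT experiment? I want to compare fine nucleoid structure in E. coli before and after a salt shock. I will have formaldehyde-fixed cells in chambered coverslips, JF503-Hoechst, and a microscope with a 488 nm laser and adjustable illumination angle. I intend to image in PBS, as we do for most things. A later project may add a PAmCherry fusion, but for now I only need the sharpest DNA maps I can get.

The most useful change is to image in Tris with cysteamine (MEA). PAINT needs no switching buffer, so PBS would give you usable maps, but you would lose photons. Your probe is brighter in Tris/MEA, and you can expect about a third less localisation uncertainty. This holds in fixed E. coli, so you need not spend a session proving it.

First, permeabilise the fixed cells in 0.5% Triton X-100 for 45–60 minutes, and wash them.

On the day, prepare 100 mM Tris, 100 mM MEA and 10 mM NaCl. Adjust to pH 8.0 after adding the MEA. You do not need an oxygen scavenger. Follow the whole recipe, because the benefit could come from its pH, salt, Tris or thiol, and adding MEA to your PBS might not reproduce it.

Add the probe at 400 pM and work upwards towards 800 pM, stopping while individual spots are still separate. Look at both shocked and untreated samples, as the best concentration depends on growth conditions and preparation.

Set up highly inclined illumination at 1–5 kW/cm² and collect 10,000–15,000 frames with exposures of 20–30 ms. Binding events last roughly 20–50 ms in either buffer, so there is no need to worry about the thiol cutting them short. Localise the spots, then merge consecutive localisations to build each final map.

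Your later project will need a different solution, because reducing buffers can impair PAmCherry. Thiol-free 150 mM Tris at pH 8.0 is workable with JF503-Hoechst for that purpose, although you should not count on the same brightness.

For the present experiment, image both the shocked and the untreated cells in the complete Tris/MEA recipe.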